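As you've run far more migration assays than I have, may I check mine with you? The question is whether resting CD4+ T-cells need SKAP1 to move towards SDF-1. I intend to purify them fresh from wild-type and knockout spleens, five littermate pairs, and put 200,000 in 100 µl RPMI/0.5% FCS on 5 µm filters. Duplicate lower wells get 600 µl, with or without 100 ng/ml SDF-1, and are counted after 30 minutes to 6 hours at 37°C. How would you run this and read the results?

Resting T-cells have to squeeze actively through 5 µm pores, and SDF-1 drives this through CXCR4 while the gradient lasts. Early counts therefore reflect migration rate, and later ones level off as the gradient fades and responsive cells run out.

Could your single dose be high enough to hide a defect? It works out at roughly 12 nM, a normal effective concentration for these cells. A small shift in sensitivity could escape notice, but cells that need SKAP1 to migrate would still fail at that dose, and your early counts would reveal slower movement before any plateau. For your question, I'd keep 100 ng/ml.

Run each littermate pair together, with matched purity and viability, in prewarmed medium. Use separate inserts for 30 minutes and 1, 2, 4 and 6 hours, and count the lower wells by flow with beads against an input sample. Average the duplicates, express them as percent of input and subtract the matching no-chemokine value. Then compare the time courses within pairs, with five as your n.

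As a rough guide, wild-type cells should reach a few tens of percent by 2–4 hours, against a few percent without chemokine. A consistently lower knockout curve with normal background means SKAP1 contributes, and a curve at background means it is required. If both genotypes respond strongly and their curves overlap, resting CD4+ cells don't need SKAP1 to migrate towards SDF-1 in this assay.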